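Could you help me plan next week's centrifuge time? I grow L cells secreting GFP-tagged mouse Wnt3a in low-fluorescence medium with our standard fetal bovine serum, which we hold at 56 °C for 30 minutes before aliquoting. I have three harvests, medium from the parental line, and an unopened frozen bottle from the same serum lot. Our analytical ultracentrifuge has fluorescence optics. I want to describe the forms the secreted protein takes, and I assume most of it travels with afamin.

The usual approach is to treat serum as a guarantee of afamin-bound Wnt3a and label the tallest peak as the main form, but your 56 °C step impairs formation of that complex, probably by damaging afamin. Expect a weak 7 S peak and mostly high-molecular-weight (HMW) assemblies. Even unheated serum leaves about half the signal in HMW forms.

1. Most importantly, use the unopened bottle to set up parallel cultures with unheated serum, heated serum, and heated serum plus purified afamin. Treat the serum before culture, and include parental cells. This measures the effect of your own lot and heating time.
2. Spin the media at 42,000 rpm and 20 °C. Avoid detergent and concentration, since both can alter assembly.
3. Fit c(s) distributions and apply s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here η and ρ are the medium's measured viscosity and density, v̄ is partial specific volume, and w means water at 20 °C.
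4. Assign the afamin complex near 7.0 S, the probable trimer near 9.6 S, and larger assemblies beyond. Monomer should be negligible. A 4.2 S peak shared with parental medium is albumin-associated background.
5. Compare fractions of total area, because height understates broad peaks. Give no masses for the larger species, which shift on dilution.
6. Confirm that afamin immunodepletion shrinks the 7 S peak and that supplementation rescues it after heating.
7. Before calling HMW material dead aggregate, measure reporter activity per background-subtracted GFP fluorescence, which should change little upon depletion. Co-culture with cells secreting the Frizzled8 cysteine-rich domain should move signal to about 6.0 S, and sFRP2 should move less, to about 5.4 S.

The trimer assignment rests partly on purified protein, and larger species may contain serum components. Whenever you need afamin-bound Wnt3a, culture with unheated or supplemented serum.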